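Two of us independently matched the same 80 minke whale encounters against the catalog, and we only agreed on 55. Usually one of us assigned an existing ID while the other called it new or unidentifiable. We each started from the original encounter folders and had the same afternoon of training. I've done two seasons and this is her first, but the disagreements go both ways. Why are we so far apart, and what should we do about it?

Most likely you have different thresholds for what is usable and what counts as a match. Starting from raw folders, you may also be choosing different frames. Minke markings are subtle enough that one photograph can reveal a nick that the next hides. Disagreement in both directions points more to loose rules than to her inexperience.

Go through the 25 disputes together, with the frames each of you used. If you chose different frames or animals, add a shared selection step before matching. If your whales carry pitted cookiecutter scars, include sharp oblique frames, which may show the pits better, and grade those scar views on focus and contrast. If one called the same image unidentifiable, you need written criteria, scoring photo quality separately from distinctiveness, with example images for each grade. If one called it new but accepts the match on seeing it, the search failed, so sort the catalog by mark type and require a second search before issuing any ID. If you still disagree side by side, require two or three independent features and ask a third matcher.

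Keep "new" strictly for good images of animals distinctive enough that you would have found them in the catalog. An unmatched left side may belong to a whale known only from the right.

Then retest blind on 30 or so fresh encounters with preselected frames. If agreement stays poor, restrict analyses to the best images of well-marked whales. Save your original calls, since they document matching uncertainty.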